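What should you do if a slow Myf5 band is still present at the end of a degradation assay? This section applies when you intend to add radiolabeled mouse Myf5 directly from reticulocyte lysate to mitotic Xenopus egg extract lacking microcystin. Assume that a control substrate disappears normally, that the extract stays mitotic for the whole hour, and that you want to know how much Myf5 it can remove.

Myf5 comes out of reticulocyte lysate phosphorylated, and in mitotic egg extract it reaches its stable, slowest band sooner and is degraded less completely than dephosphorylated Myf5. Your endpoint therefore undersells the extract.

Rerun one translation as three portions. Leave one untreated, and incubate the others for 30 minutes at 37°C, one with alkaline phosphatase beads and one with plain beads. Desalt each, assay them in the same extract, and normalize summed bands to time zero. Judge the treatment against the plain-bead control, and report treated and untreated endpoints whenever they reproducibly differ.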